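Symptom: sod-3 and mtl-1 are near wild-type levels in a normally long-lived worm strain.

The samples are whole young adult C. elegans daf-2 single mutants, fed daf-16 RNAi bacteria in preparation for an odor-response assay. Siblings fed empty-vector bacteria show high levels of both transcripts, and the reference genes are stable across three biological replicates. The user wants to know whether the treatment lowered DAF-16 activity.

Accept the result as evidence of reduced DAF-16 activity and continue with the assay. Flat reporters can mislead in sensory mutants such as daf-10, whose DAF-16-like signature consists mainly of lowered repressed targets. These worms are daf-2 mutants, for which sod-3 and mtl-1 are appropriate, and the empty-vector siblings confirm that there was induction to lose. Calculate log2 fold change as −ΔΔCt against those siblings, and test the difference on replicate ΔCt values. No additional markers are needed, although whole-worm RNA cannot confirm knockdown in neurons, which respond poorly to feeding RNAi.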